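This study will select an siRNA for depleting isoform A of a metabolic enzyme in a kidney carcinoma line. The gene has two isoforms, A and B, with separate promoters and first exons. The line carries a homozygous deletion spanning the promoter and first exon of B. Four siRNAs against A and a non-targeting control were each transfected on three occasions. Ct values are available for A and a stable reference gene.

These Ct values reflect the transcript remaining after siRNA-directed cleavage. Where several isoforms are expressed, an siRNA against one often raises or lowers the others, so each needs measuring. This line cannot transcribe B, which leaves no sibling to shift and no ratio to skew.

We will therefore use the standard analysis. We will normalise A to the reference gene, calculate 2^(−ΔΔCt) against the non-targeting control, and report the mean and spread across transfections. The siRNA giving the lowest consistent level will be selected.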